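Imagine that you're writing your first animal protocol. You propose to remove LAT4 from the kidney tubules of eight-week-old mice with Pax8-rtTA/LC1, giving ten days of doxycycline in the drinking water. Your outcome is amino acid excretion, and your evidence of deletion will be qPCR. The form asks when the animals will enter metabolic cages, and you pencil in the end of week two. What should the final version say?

Those urine values arise from what transporter proteins reclaim, while your qPCR reports only message. For LAT4, the two part company. At two weeks the message is nearly gone, yet cortex keeps about two thirds of the protein, so you risk understating the defect. Write in more doxycycline on days 28–30, and put the cages at five weeks from the first dose. Request a few extra knockouts and controls for immunoblots of cortex alone, since medulla clears earlier. Then specify that collection begins once cortical protein and message are both down about 90%.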